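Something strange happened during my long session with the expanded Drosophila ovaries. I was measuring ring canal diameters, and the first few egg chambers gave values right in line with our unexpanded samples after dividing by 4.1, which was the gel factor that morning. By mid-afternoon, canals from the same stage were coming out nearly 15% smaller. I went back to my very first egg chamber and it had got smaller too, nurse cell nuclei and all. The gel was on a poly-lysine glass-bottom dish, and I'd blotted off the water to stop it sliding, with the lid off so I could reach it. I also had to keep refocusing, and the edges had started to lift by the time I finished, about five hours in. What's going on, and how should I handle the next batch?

Your gel was drying out. Expanded gels are almost entirely water, and five hours blotted and uncovered is plenty to shrink one. The first egg chamber getting smaller, nuclei included, rules out a biological difference, and the focus drift and lifting edges fit too. By afternoon your real factor was about 3.5.

Cover the gel with fresh deionised water and change it two or three times, about 20 minutes each. It should recover unless it dried hard or cracked. Remeasure that first chamber to confirm, then reimage. Keep the early measurements, but treat later ones as unreliable unless you can rescale each against the same structure imaged at a known factor. Shrinkage of a stuck gel can be uneven, so a single correction will not do.

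For the next batch, blot only to attach the gel to fresh poly-lysine, let it grip for a few minutes, then add a few drops of water on top. Put wet tissue around the inside rim and keep the lid on. If it slides, secure the edges with 2% low-melting agarose made in water, since buffer will shrink it. Cut the gel into pieces and leave the spares submerged until needed.

Reimage one reference egg chamber every 30 to 60 minutes, and rehydrate if it changes by more than 2 or 3%.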